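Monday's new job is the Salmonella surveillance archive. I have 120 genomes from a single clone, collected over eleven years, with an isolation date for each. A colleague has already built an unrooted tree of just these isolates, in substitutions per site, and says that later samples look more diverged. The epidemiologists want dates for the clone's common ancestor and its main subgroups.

These isolates share ancestry, so one deep branch contributes to many root-to-tip distances. Regression counts those as independent evidence. If I let TreeTime reroot, or run rtt before node.dating, I could get a wrong root and durations that don't match their substitutions. Even with a valid clock, I'd expect very roughly a third of such fits to fail diagnostics, against a few percent when the root is fitted with the dates. That expectation comes only from simple simulations and doesn't tell me how far dates move, so I'll check my own fit.

First, I'll look at the regression for temporal signal, without taking a good R² as support for the root or clock.

Second comes the decision that matters most, which is to estimate root and dates together. I'll multiply branch lengths by alignment length and run BactDating's `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. Either treedater or LSD would also do, with root search on.

Third, I'll use DiagnoDating to simulate substitutions on the dated tree. I'll compare the mean, variance and maximum of branch lengths, plus the internal share of total length, with my observed values, correcting for false discovery rate.

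Fourth, I need residuals from posterior trees, since point estimates make them too narrow. BactDating supplies these trees. With another program, I'd multiply its durations by its rate and run BactDating briefly on that under a continuous strict clock, holding clock and coalescent rates fixed. For each branch with l substitutions, I'll draw u uniformly between F(l−1) and F(l), where F is the Poisson cumulative distribution with mean rate × duration. I'll test qnorm(u) against N(0,1) by Anderson-Darling and report the median p-value over trees.

Finally, if a regression-rooted version fails, I'll compare its root with mine before blaming the clock. If mine fails too, I'll examine extreme branches and consider recombination, rate variation, population structure or weak signal. A pass still won't prove the dates.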